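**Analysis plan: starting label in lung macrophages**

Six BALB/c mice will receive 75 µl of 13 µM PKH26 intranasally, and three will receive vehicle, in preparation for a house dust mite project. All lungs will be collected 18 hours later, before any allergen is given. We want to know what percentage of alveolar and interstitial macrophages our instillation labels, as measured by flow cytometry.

The usual approach is a single baseline harvest, whose weakness is that it cannot establish specificity once inflammation begins. During house dust mite challenges in BALB/c mice, cells gated as CD11b-positive dendritic cells become temporarily positive, and a baseline sample misses them. These lungs, however, will be collected before any allergen, solely to measure starting efficiency. A later signal cannot alter that number, so one harvest is sufficient.

1. Prepare single-cell suspensions from all lungs with the same digestion and staining procedure, and acquire them with the same settings.
2. Apply compensation from single-color controls, remove debris, doublets and dead cells, and select CD45-positive leukocytes.
3. Identify macrophages by their markers, including high CD68, with the PKH26 channel hidden. Leave out CD68-low dendritic cells, which share CD11c, CD11b and MHCII with interstitial macrophages.
4. Divide the macrophages into an alveolar gate, with high Siglec-F and low CD11b, and an interstitial gate, with little Siglec-F and high CD11b.
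5. Set a positivity threshold for each gate from the same population in the vehicle mice, because background fluorescence differs between populations.
6. For each mouse and compartment, divide the positive events by all events in that gate and multiply by 100.
7. Report every animal's percentages and labeled counts, with the mean and spread for each compartment separately.

At this dose and interval, we expect about four fifths of the cells in each gate to be positive. Labeling in the interstitial gate is expected and will not be treated as a failed instillation.

We will proceed with the 18-hour harvest alone and report the two percentages as our starting labeling efficiencies.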